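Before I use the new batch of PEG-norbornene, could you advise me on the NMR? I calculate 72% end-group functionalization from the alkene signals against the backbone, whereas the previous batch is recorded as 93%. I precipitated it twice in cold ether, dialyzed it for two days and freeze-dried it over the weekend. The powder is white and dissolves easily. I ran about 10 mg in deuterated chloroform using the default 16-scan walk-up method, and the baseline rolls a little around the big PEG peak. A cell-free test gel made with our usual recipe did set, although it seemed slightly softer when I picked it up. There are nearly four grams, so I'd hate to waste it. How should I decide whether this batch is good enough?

Rerun the NMR quantitatively alongside the old batch, then let a side-by-side gel test decide. A walk-up spectrum with a rolling baseline can't reliably separate 72% from 93%, although the softer gel hints that some of the shortfall is real.

1. Run both batches at 15 to 20 mg with at least 64 scans and a 10 to 15 second relaxation delay. Short delays can undercount the alkene protons, which tend to relax more slowly than the backbone. Check the receiver gain too, since overload from the PEG peak can distort the baseline.
2. Phase and baseline-correct both identically. Include all the endo and exo alkene signals at about 5.9 to 6.2 ppm, which total two protons per fully modified arm. Use each starting PEG lot's actual molecular weight; a 5 kDa arm has about 454 backbone protons.
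3. If it's ester-linked, compare the alkenes with the ester methylene near 4.2 ppm. They should be about equal, and excess alkene suggests free norbornene, which consumes thiol without crosslinking.
4. Make three gels from each batch using the same crosslinker and initiator stocks, and compare storage modulus and overnight swelling. If the new batch is softer, try 80% and 90% of your usual thiol. Stiffening with less crosslinker supports low functionalization, because excess dithiol leaves dangling ends.

I'd use it as normal if it comes out at about 85% or above and the modulus is within 10 to 15% of the old batch. If it really is near 72%, it's still usable for many purposes: match the thiol to the measured norbornene and raise the polymer content to reach your stiffness. Just avoid switching batches within a study, since swelling and degradation may differ.

If you need a close match, dry it thoroughly and repeat the coupling on the remaining free ends, trying half a gram first. You're unlikely to have to discard any of it.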